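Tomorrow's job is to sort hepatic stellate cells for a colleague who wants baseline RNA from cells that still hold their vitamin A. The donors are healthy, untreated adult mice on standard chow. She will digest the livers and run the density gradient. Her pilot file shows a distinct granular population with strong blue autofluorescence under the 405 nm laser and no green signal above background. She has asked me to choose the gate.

Is there any reason to leave out the most granular cells? There would be if I were sorting hypertrophied stellate cells from fatty, fibrotic liver. Among those green-fluorescent cells, the highest side scatter mostly yields opaque cells without discrete droplets, and I would cap scatter on a linear axis and take the medium band.

These mice, though, are healthy and chow-fed, and the cells fluoresce blue only. They are quiescent stellate cells. The green hypertrophied population that calls for a ceiling is absent, and I have no grounds for borrowing that cutoff. It could simply throw away good, droplet-rich cells.

I'll do the standard sort. I'll exclude debris on forward and side scatter, remove doublets, and gate the blue-positive population under 405 nm excitation, setting the threshold above the non-fluorescent cells in the same sample. The granular cells within that population stay in. As usual, I'll reanalyse a small aliquot for purity and look at a drop under the microscope, then hand over the cells promptly for RNA extraction.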